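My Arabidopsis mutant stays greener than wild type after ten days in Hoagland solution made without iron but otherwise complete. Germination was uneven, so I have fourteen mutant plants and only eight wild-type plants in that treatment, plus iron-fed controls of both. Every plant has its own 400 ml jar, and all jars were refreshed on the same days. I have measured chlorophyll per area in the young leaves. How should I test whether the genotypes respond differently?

Go ahead with the usual comparison. Unequal plant numbers can mislead when plants share solution, because crowding reduces each plant's supply of manganese and zinc, which appear to worsen yellowing during iron starvation. Each of your plants had its own 400 ml, so that supply was equal. Fit chlorophyll against genotype, iron treatment and their interaction, using the jar as the replicate. Check the residuals, and report the interaction with its confidence interval. It estimates how much the two genotypes differ in their response to losing iron.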